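How can a cell that copes badly with DNA damage look almost normal after a damaging drug? Just measure it immediately. With illudin S, DNA copying goes on slowing for hours after washout, probably because the drug needs converting into its reactive form. Whenever an effect takes time to emerge, an early reading puts susceptible subjects among the unaffected.

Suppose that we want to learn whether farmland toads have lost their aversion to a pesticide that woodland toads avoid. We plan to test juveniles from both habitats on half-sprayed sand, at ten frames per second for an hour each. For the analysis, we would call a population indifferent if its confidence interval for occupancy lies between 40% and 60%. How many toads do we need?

Look at what that rule assumes: that the response is complete when the camera stops. If it is still developing, greater precision only makes us surer of a premature answer. Our first hour matches the reading just after washout, although the delay here is behavioural. Some toads stay motionless, and others may not yet have chosen where to rest. With enough animals, a population that is merely slow could satisfy our rule, and we would announce the loss of a behaviour it still has.

So no number rescues this design. Toads can score near 50% for an hour and around 20% over the day, and the first interval places no bound on the second figure. Record for 24 hours, with infrared at night, and drop to one position every 15 minutes, since frame rate hardly matters. Start with more than 16 toads per population, check that cumulative occupancy stabilizes in both, and calculate the final sample size from the spread of those full-day values.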